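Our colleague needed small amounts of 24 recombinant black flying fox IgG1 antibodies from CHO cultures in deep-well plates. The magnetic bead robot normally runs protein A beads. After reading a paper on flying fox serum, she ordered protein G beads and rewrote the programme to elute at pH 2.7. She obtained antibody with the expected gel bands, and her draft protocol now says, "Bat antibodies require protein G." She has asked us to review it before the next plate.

The preparations may be fine, but the requirement should be removed. She never tried protein A, and recombinant black flying fox IgG1 binds both ligands. Her source concerned polyclonal serum, whose preference may reflect other subclasses, although that explanation is untested. Every well on her plate contains the same IgG1 Fc, and putting the ligand on beads does not change which residues it contacts.

She should run a few spare supernatants on the usual protein A beads, staying below their capacity. Suitable starting buffers are 25 mM Tris, 25 mM NaCl, pH 7.4, for washing and 100 mM sodium acetate, 150 mM NaCl, pH 3.0, for the somewhat milder elution. Eluates need prompt neutralisation and exchange into PBS.

Equal yields are not established, so she should compare starting, depleted and eluted samples. She should follow the heavy chain, because free light chain stays behind regardless. Protein G is warranted if much intact antibody escapes capture. The protocol should name the subclass and require any new Fc to be assessed from its own contact residues.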